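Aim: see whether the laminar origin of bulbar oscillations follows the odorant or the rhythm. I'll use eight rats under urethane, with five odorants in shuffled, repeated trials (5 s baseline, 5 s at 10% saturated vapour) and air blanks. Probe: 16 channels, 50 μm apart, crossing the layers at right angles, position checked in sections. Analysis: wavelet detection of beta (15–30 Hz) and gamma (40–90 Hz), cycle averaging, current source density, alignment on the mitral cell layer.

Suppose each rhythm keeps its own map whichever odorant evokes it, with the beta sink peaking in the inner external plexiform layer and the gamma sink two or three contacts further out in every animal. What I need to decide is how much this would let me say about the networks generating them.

Current source density locates net, synchronous membrane current. In the bulb this comes mainly from radially aligned granule cells, so an external plexiform sink largely marks where their dendrites are excited. Mitral lateral dendrites run mostly in the inner part of that layer and tufted dendrites further out, contacting partly different granule populations. Sink depth therefore carries information about the circuit involved.

One concern is whether the separation is resolvable. Two or three contacts represent 100–150 μm, a substantial part of a layer roughly 200 μm or more thick. Alignment could be wrong by about a contact, but both rhythms are recorded on the same probe, so that error would move both sinks together. It would not produce the same ordering in eight animals. Odorants might also activate different territories around the probe while favouring different rhythms, but each map's persistence across odorants answers that concern.

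The more substantial limit is that the site of a current need not be the source of its timing. Beta could be expressed at inner dendrodendritic synapses while depending on feedback from piriform cortex. The sublayers also overlap, and a cell population can participate in a rhythm without dominating its field.

The result would support the conclusion that, under urethane and for these odorants at this concentration, laminar origin follows the rhythm, and that beta and gamma engage at least partly distinct sublaminar circuits. The likeliest anatomical reading is preferential mitral–granule involvement in beta and tufted–granule involvement in gamma. That assignment should be presented as an inference, without claiming independent or wholly intrabulbar generators. Establishing it would require phase locking of identified mitral and tufted cells and selective perturbation, including interruption of cortical feedback.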